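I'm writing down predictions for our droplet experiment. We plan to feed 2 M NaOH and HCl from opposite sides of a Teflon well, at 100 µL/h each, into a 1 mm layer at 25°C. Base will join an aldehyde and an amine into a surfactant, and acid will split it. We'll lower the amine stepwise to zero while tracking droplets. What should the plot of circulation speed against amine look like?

Notice that your zero removes one specific activity but leaves plenty of material going in. Material can act just by being there, and the effect stays hidden if you assume a blank baseline. Cultured mast cells, for example, take up antibodies of any specificity, probably through their granules, so staining remains after recognition is taken away.

Your concentrated feeds are the equivalent of that irrelevant antibody. Forcing the plot through the origin would assign their work to the surfactant.

Expect circulation to remain at zero amine. Opposed molar feeds can drive paired vortices at this depth without surfactant, possibly through buoyancy, and flow away from the base needn't be Marangoni flow. I can't predict the slope, since surfactant may add something. What should vanish is clustering.

Add a run without aldehyde, keep feeds and depth constant throughout, and make two plots: speed averaged over about two minutes, and the fraction of droplets in clusters.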